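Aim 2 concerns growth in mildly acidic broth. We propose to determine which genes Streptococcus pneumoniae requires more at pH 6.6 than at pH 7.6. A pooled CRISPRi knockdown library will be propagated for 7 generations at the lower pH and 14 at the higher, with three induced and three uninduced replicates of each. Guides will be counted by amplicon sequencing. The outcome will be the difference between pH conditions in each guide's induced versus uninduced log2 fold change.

Design amendment. We will also collect the pH 7.6 cultures at 7 generations, with handling matched to the acidic cultures, and treat this pair as primary. In a pooled pneumococcal CRISPRi library, fold changes are not linearly related between 7- and 14-generation conditions. Per-generation scores could therefore misassign genes to acid tolerance. The matched pair needs no duration correction.

Contingency. If we must use the unequal pair, we will first graph long against short fold changes, identifying guides with near-zero counts. We will divide by generations if the relationship is straight with slope close to two. If only identified guides depart from it, they will be reported as bounds and the others scaled.

Otherwise, one broth will be harvested at both durations with uniform handling. A discrepancy that disappears will be retained as a suspected medium or handling effect. A persistent one will lead to a matched repeat or, if that is impractical, cyclic LOESS alignment of samples along smooth curves. This assumes that most guides respond alike at both pH values and can remove a real global acid response.

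We will first attempt this implementation, recognizing that its accuracy is unproven:

1. Counts will be converted to counts per million, and poorly covered guides excluded. The baseline b will be each condition's uninduced mean.
2. Doublings will be estimated as n = m + log2((x + 0.5)/b), for induced abundance x and culture generations m.
3. The matrix N of guides by all induced samples will be passed to limma's normalizeBetweenArrays(N, method="cyclicloess"), yielding n*.
4. Induced counts will become b × 2^(n* − m), rescaled to their original totals and rounded. Uninduced counts will remain raw.
5. After replotting, we will fit ~ condition * exposure in DESeq2. Exposure will be induced/uninduced if the slope is near one, and otherwise centered, scaled generations of induction, with uninduced samples set to zero before centering.
6. Interactions will be tested with lfcThreshold=1 and alpha=0.05, and we will state the units implied by the coding.

Genes that depend on the correction will enter the final list only after confirmation in individual mutants.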